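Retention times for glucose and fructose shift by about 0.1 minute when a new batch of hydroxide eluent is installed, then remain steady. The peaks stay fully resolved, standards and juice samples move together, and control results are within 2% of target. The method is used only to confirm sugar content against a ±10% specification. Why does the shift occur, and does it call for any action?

The shift almost certainly comes from small differences in hydroxide concentration and carbonate content between batches, and it needs no corrective action. Carbonate is a stronger eluent than hydroxide, so even a little shortens retention.

Your peaks are resolved, standards and samples move together, and controls within 2% are ample for a ±10% specification. Just equilibrate after each change, run the standard as usual and update the retention windows if needed. If you make the eluent yourself, weighing 50% sodium hydroxide solution into degassed water and keeping it under inert gas helps consistency.

Investigate only if retention starts drifting within a batch, resolution declines or controls trend toward their limits. In that case, start with fresh eluent and a column wash with about 200 mM hydroxide.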